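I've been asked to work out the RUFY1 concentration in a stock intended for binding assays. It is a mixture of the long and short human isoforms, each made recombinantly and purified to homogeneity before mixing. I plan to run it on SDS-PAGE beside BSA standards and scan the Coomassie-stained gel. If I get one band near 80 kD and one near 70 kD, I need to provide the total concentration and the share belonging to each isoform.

Is there any reason for me to distrust a 70 kD RUFY1 band? There is on immunoblots of HeLa lysate probed with sc-398740. That antibody gives a non-specific band at 70 kD which outlasts RUFY1 knockdown, so only its 80 kD band gets quantified, as the long isoform.

That problem depends on an antibody picking up something else in a lysate. My tube holds two purified proteins, and I am detecting them with a dye. The lower band is the short isoform that was put into the mixture, so ordinary densitometry of both bands is right.

First I'll prepare a series of known BSA amounts and a few dilutions of the stock in reducing sample buffer, and heat them. I'll load everything on one 8% gel, noting the volumes, and run it until the two isoforms are well apart. Then I'll stain, destain until the background is clear, and scan.

Next I'll box each BSA band and each RUFY1 band and subtract the local background. Plotting BSA intensity against micrograms loaded gives me the standard curve. From a stock dilution that falls within its linear range, I'll read off the mass in the 80 kD band and the mass in the 70 kD band.

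For each isoform, the concentration is that mass divided by the volume loaded, multiplied by the overall dilution factor. The total is the sum of the two concentrations. The short isoform's share by mass is its concentration divided by that total, and the long isoform makes up the remainder.

I'll count both bands and label the tube with total RUFY1 in mg/mL against BSA, along with the percentage of each isoform.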